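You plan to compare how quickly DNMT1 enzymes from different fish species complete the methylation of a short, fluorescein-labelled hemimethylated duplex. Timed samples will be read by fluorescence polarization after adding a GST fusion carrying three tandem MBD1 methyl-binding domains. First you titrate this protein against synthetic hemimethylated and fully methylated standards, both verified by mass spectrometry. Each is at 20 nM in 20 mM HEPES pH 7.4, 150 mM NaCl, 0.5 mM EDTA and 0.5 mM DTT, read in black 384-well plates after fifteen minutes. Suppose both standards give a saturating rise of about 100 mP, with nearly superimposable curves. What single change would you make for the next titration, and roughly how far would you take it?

Both standards rise by about 100 mP and level off, so the protein binds and the fluorescein reports it well. What I lack is any protein concentration at which product is bound and substrate is mostly free. Mass spectrometry makes faulty standards unlikely, and binding to the dye itself seems less plausible than binding to DNA.

Would a longer wait separate them? Fifteen minutes is usually ample for a short duplex, and if exchange were slower than that, excessive affinity would still be the underlying problem. Adding more protein only extends a plateau I have already reached.

The 20 nM probe could be hiding a preference. If both dissociation constants lie well below it, both curves simply count DNA molecules. Dropping to 1 nM might expose a difference, but it costs signal, may still be too high, and does nothing if the protein is mainly gripping the backbone.

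That grip could be considerable. Three basic domains, doubled by GST dimerization, offer many electrostatic contacts regardless of methylation, and 150 mM NaCl is merely a conventional choice. With less salt, I would expect everything to stick harder. Near a molar, probably neither duplex would bind. Between those extremes, hemimethylated DNA should let go first, because it lacks the full set of contacts made at a symmetrically methylated CpG. Results differ between labs, though, on whether extra salt is needed to reveal this preference. Weakening binding would also lift the affinities into a range that 20 nM probe can resolve. High salt would hinder DNMT1, but detection follows the timed reaction, so that is harmless.

I would raise NaCl to about 350 mM and repeat both titrations with everything else unchanged, including protein-free wells for each duplex in the new buffer. I expect the hemimethylated curve to flatten or shift well to the right while the fully methylated one keeps most of its rise. I am fairly confident that salt is the right variable, though the best concentration could lie 100 mM to either side.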